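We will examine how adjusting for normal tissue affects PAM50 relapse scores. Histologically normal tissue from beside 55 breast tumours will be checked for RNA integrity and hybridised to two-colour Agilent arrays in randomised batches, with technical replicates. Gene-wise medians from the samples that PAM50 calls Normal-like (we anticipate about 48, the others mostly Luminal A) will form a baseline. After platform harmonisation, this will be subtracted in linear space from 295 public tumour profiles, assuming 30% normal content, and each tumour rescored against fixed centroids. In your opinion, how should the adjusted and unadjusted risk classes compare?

Adjusted scores should generally be higher, moving some tumours from low to intermediate or intermediate to high risk, with few moving down. Normal breast expresses proliferation genes weakly and pulls profiles towards Normal-like and Luminal A, so subtracting it makes tumours look more aggressive. Those near a cutoff are the likeliest to change class.

Could excluding about seven samples skew the baseline enough to alter this? Removing seven of 55 shifts each median by at most about 3.5 ranks, and that small difference is then weighted by the 30% normal fraction. The Normal-like baseline is therefore reasonable, and the upward shift should appear with either set.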